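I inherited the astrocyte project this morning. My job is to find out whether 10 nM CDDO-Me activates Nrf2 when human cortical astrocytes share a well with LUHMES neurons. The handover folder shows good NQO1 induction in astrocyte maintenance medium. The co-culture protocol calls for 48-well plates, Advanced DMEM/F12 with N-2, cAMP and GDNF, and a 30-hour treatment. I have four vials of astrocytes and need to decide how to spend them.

The medium switch worries me. Advanced DMEM/F12 can raise astrocytic Nrf2 even without neurons, cAMP or GDNF, so CDDO-Me may read no higher than vehicle. Spending vials on replicates or supplement omissions would not fix that. I'll first run astrocytes alone, with and without drug, in maintenance medium, our neuronal medium and Neurobasal/B-27. I want a medium whose vehicle reading stays near the maintenance value and whose induction survives. Neurobasal/B-27 is my best bet, but it is unproven in co-culture, so I'll check differentiation and induction there before committing the remaining vials.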